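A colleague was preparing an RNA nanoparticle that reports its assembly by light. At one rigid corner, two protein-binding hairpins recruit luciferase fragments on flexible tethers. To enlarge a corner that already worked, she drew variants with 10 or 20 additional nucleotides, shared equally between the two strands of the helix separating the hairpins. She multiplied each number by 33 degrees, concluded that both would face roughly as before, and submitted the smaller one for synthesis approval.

The order should be changed, because the calculation counts each helical step twice. Divide the added nucleotides by two before multiplying by 33 degrees. The smaller corner then turns 165 degrees and the larger 330. A correctly assembled small particle could therefore be dark, since flexible tethers cannot be relied on to undo a half turn. The larger should keep some light, losing signal mainly through distance. This behavior is not established for her scaffold, so she should prioritize the larger design and compare it with intermediate lengths, checking that each folds properly.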